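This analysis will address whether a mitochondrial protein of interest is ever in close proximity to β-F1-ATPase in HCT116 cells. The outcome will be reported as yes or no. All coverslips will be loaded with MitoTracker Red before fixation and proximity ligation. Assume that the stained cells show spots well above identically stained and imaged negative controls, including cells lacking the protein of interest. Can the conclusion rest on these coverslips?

Yes, it can. MitoTracker-loaded cells tend to show fewer proximity ligation spots, which matters when the number per cell is the result and is the reason for counting on separate dye-free coverslips. Here the outcome is only whether proximity occurs, and the stained signal already stands well above matched controls. Any missed spots could not reverse that answer, so a second set is unnecessary. We will apply one control-derived threshold to the stained samples and, given that clear excess, conclude that the two proteins do come close together.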